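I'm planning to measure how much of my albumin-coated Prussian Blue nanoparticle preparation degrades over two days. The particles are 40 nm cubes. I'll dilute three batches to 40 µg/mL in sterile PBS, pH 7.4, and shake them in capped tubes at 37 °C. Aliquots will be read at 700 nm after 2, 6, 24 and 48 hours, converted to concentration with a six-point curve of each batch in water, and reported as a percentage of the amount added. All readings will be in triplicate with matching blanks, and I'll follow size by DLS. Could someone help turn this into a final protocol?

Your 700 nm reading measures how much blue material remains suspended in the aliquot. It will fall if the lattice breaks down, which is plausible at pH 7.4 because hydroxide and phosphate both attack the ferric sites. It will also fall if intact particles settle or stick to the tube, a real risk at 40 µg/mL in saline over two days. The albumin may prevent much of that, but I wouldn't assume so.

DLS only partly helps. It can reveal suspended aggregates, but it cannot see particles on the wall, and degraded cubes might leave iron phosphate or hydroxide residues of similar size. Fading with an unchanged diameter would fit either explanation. The calibration needs the same scrutiny. Would fully intact particles read as 100% in PBS against standards in water? Their colour comes from iron centres, some exposed to the solution, so a change of pH could matter. Reasoning gives neither the direction nor the size of that effect. Limited experimental evidence on these particles suggests that absorbance falls by roughly a fifth within seconds at pH 7.4, and that acid reverses the fall. Your water curve would count this as degradation.

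Keep your batches, incubation, times and DLS, but change the reference. Dilute each replicate into PBS already at 37 °C, mix and read at 700 nm within a minute against a PBS blank. Express every later reading as a percentage of that value. Read an equal dilution in water once to see the step for your own preparation. Since settling and sticking remain possible, mix before sampling and describe the result as pigment remaining in suspension.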